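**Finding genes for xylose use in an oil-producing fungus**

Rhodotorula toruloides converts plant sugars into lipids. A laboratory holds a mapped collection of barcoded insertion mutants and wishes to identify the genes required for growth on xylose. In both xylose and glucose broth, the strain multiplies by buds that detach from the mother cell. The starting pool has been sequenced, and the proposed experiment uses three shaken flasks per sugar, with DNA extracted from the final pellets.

The usual approach is to count barcodes in liquid-grown biomass, and its weakness appears when that biomass is mycelium. Hyphae extend and fuse without separating, which may let chance differences among germlings overwhelm fitness differences. Replicates can then be almost uncorrelated. For such fungi, the better default is to harvest new conidia from agar, with a matched medium to control for sporulation defects.

This strain, however, releases its buds. Its cells separate and remix throughout growth, so the suspected source of noise is absent and the flask design should go ahead.

Save a reference sample, inoculate both media from the same pool, and grow the cultures for a similar number of doublings. Pellet the cells and sequence their barcodes. Calculate fitness as log2(final relative abundance / reference relative abundance), then average over the insertions in each gene. Candidates for xylose use are those depleted relative to both the reference and the glucose cultures. As in any screen, inspect replicate agreement and known pathway genes, and confirm the leading candidates with individual mutants.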